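Dear colleague,

A genetic driver line is meant to light up chosen fly neurons so that their shapes can be traced. Occasionally it seems to stunt them as well, possibly because it is toxic. The images are bright and consistent, and the anatomist underestimates how far the cells normally reach.

Recording pipettes are meant to reveal which neurons talk to each other. In rat brain slices, they may silence some of those conversations by leaking their contents on approach. The cause is unproven, but a well-connected circuit can look sparse despite excellent recordings.

Both tools may diminish what they were brought in to show. Now to your plan.

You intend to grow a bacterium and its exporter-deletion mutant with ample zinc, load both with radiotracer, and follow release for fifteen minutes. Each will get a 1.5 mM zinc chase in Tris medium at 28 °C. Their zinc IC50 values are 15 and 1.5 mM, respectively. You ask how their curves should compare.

Notice that you observe these cells by giving them something to which they respond. When the means of observation burdens its subject, the burden is easily recorded as a natural shortcoming. Your chase stands where the driver and pipette fluid stood, and the apparent shortcoming would be poor export.

I expect slower release from the mutant, but you could blame too much of that on the deletion. Zinc entering faster than it can leave probably inhibits cells or dilutes the tracer awaiting export. The evidence is limited, but a chase at the IC50 can give rates about 40% below those at a tenth of it.

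Please regard the chase as a dose, mild for the parent and heavy for the mutant. Run both at 0.15 mM too, keeping the tracer near 1 µM. Measure total zinc by ICP-MS before and after, since radioactivity cannot show the unlabeled load. If the mutant fills with zinc and sheds label more slowly at 1.5 mM, base your comparison on the lower dose.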